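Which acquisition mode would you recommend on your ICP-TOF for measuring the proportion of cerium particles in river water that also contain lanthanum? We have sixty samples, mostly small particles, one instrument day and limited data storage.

I'd use continuous single particle mode, saving integrated isotope traces instead of full spectra. This keeps files manageable without losing small particles to a trigger threshold.

1. Record cerium-140 and lanthanum-139 at about 1 to 2 ms per point.
2. Dilute to roughly 10 to 20 cerium events per second or fewer to limit coincidences.
3. Allow three minutes per sample and two for uptake and rinsing. That totals five hours, leaving time for blanks, dissolved standards and a gold particle reference.

Check the first file's size, and switch to triggering on cerium only if storage won't stretch.

Calculate the proportion using only particles with enough cerium for lanthanum to be detectable at the natural ratio of about 2:1, since smaller ones can falsely appear free of lanthanum.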